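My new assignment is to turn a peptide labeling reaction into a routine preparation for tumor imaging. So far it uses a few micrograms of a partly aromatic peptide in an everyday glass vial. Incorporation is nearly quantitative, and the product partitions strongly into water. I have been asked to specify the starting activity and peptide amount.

These incorporation figures come from a drop of solution, so they miss whatever coats the vial. With so little peptide, aromatic patches could leave over four fifths behind despite the preference for water. That figure is tentative, but I will budget for it until I have measured decay-corrected withdrawn activity against input. I will try silanized glass at 5, 15 and 30 μg beside an untreated vial. Tumor uptake can be highest with moderate carrier, so I will let recovery and biodistribution together decide the mass and activity.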